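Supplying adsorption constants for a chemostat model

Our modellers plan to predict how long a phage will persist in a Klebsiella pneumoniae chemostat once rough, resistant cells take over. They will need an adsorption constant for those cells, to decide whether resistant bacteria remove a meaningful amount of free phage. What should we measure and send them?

These constants usually come from a ten-minute fall in free phage over one rough mutant. That mutant may be unrepresentative. In strain K7, plaque-resistant ΔwcaJ keeps large polysaccharide and removes most GH-K3 within an hour, while a lookalike removes hardly any.

1. Test at least two different capsule mutants of our host. Uptake can differ about tenfold, and results vary by lab, so borrowed values are unsafe.
2. Combine 2 × 10⁹ CFU/ml with 2 × 10⁷ PFU/ml at 37°C, keeping cells in excess. Include a cell-free tube to account for decay.
3. Titre at 10 and 60 minutes, because slow uptake is clearer late. Sample the wild type before progeny inflate its count.
4. Calculate k = ln(control titre ÷ free titre) ÷ (CFU/ml × minutes) at each time, to see whether one constant fits.
5. Compare purified polysaccharide from binders and parent on 12% SDS-PAGE with alcian blue, because roughness alone cannot justify calling the modelled uptake capsule-independent.
6. Send separate constants for each mutant, since averaging hides the spread, and have the modellers run both extremes.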